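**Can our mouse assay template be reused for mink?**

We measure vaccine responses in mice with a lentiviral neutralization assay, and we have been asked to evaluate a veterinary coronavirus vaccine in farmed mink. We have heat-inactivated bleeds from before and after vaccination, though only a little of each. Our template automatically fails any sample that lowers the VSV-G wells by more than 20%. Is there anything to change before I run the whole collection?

**Best answer:** Suspend that automatic failure until you know how mink serum affects the control. Its good behavior with mice may not transfer. In ferrets, serum can suppress VSV-G entry nonspecifically, even when heated and treated with receptor-destroying enzyme. Should mink do likewise, your template would throw away usable samples.

The starting choices are RdPro (an envelope modified from RD114) for ferrets and either envelope for mice. For mink, compare both. The ferret evidence is slim, and kinship doesn't establish that mink share the effect.

Pick several pairs of bleeds with volume to spare. Run the entire dilution series against each envelope, above all the strongest serum concentration you intend to use. Match the real assay's cells, backbone and pretreatment. For each virus, compute:

Infectivity (%) = 100 × (serum well − blank) / (virus-only well − blank).

Adopt an envelope that sits close to 100% and shows no downward drift as serum increases. Then replace your inherited 20% limit with a tolerance based on variation among virus-only replicates. If both envelopes decline, check cell health and general inhibition before continuing.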